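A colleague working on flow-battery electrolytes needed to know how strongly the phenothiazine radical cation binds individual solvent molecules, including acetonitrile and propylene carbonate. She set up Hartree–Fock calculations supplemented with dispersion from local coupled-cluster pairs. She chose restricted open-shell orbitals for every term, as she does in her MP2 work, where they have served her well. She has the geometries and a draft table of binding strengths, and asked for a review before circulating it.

The change I would make is to rebuild the Hartree–Fock column from unrestricted (UHF) energies. Her scheme is HFLD, in which a restricted determinant is compulsory for dispersion alone. Experience with MP2 is a poor guide, because MP2 and HFLD can rank the references in opposite order. In HFLD, UHF typically gains a few tenths of a kcal/mol over restricted open-shell Hartree–Fock (ROHF) for aromatic radical cations bound to water, and roughly ties on average for other systems. Whether it gains anything with her solvents is not established, but it is the sensible starting point.

I suggested the following revision.

1. Run UHF on each complex, the cation and the solvent molecule, keeping the geometry and full basis of the complex for counterpoise correction.

2. Calculate ΔE_int = E_UHF(complex) − E_UHF(cation) − E_UHF(solvent) + E_disp. Obtain E_disp with quasi-restricted orbitals (QROs), without letting the QRO energies replace the UHF ones. Expect little change in dispersion.

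3. Read ⟨S²⟩ for both the complex and the bare cation. Only strong contamination justifies reconsidering the reference. If either exceeds 0.75 by about 0.2 or more, compare UHF, ROHF and QRO totals, since the restricted ones may then be more accurate. This is an informal warning level.

4. Test one representative pair against DLPNO-CCSD(T), particularly if those totals diverge.

5. Examine its local energy decomposition. Sulfur-containing radical cations can form hemibonds, where correlation drives charge transfer and HFLD underbinds by several kcal/mol whatever the reference. If the nondispersive term is large, report the full coupled-cluster energy instead.

For final values, she should use TightPNO, TCutPNO = 10⁻⁸ and extrapolation from aug-cc-pVTZ and aug-cc-pVQZ, checking that virtual orbital localization succeeds and avoiding extrapolation of the pair natural orbital space. NormalPNO with TCutPairs = 10⁻⁵ and def2-TZVP(-f) will do for screening, but can blur small differences between binding motifs.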